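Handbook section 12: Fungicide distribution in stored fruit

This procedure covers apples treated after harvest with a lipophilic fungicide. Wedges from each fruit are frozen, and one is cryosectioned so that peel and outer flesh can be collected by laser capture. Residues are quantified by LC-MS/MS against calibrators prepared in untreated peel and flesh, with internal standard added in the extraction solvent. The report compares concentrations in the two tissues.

A hasty ratio can mistake unequal microdissection losses for a residue gradient, or even invert it. Standards added at extraction miss those losses.

1. Homogenize hand-separated peel and outer flesh from the same apples, matching the captured depths, to obtain references that bypass microdissection.
2. Calculate each tissue's f as the geometric mean of its captured-to-homogenate concentration ratios, because recovery can differ between tissues.
3. Divide captured values by their own f before comparing, so that both share a reference.
4. Mark scaled values and propagate uncertainty, because both factors are estimates.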